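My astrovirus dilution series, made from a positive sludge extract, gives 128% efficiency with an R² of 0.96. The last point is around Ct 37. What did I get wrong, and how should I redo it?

You may have done nothing wrong beyond fitting too wide a range. An efficiency of 128% means a slope of about −2.8 instead of −3.3, so your points are too close together. The likeliest cause is sludge inhibitors delaying the most concentrated points. The next is the Ct 37 point, which probably represents only a few copies and is too noisy to quantify.

Your existing data should separate these. Tenfold steps should be about 3.3 cycles apart. If the first gap is short, that's inhibition, so refit without the neat extract. If the last gap is short or its replicates scatter, refit without that point. Check the no-template controls too, since contamination, or primer dimers if you use SYBR Green, can flatten the bottom of the curve. Those call for fresh reagents or a melt curve check, respectively. If every gap is short, check your pipettes, dilution arithmetic and threshold.

For the repeat, start with extract diluted 1:10 and make five fourfold steps, such as 10 µL into 30 µL, expecting two cycles per step. Use low-binding tubes and water containing about 10 ng/µL carrier RNA, mix well and change tips each time. Run 5 µL in triplicate, and fit only levels where all replicates amplify, ideally below Ct 34 or 35. Aim for 90 to 110% efficiency and an R² of at least 0.98.

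If the extract is too weak for that range, clean it on an inhibitor removal column and start neat. Better still, use a quantified astrovirus RNA standard from a million down to ten copies per reaction, which also gives you copy numbers. A synthetic DNA fragment will check PCR efficiency, but misses the reverse transcription step.

If the clean standard behaves, your assay is fine. Spike it into sludge extract at several dilutions, well above the native level, and use the smallest dilution that comes within one cycle of the water control for your real samples.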